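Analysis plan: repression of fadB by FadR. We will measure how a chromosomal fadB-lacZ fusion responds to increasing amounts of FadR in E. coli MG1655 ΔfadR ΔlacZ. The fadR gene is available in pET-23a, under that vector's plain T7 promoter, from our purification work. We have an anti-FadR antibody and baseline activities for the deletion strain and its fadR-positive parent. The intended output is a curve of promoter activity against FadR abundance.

A curve made by simply adding IPTG to cells carrying this plasmid would present inducer concentrations as FadR doses, although nothing in the construct links the two.

A purification plasmid can sometimes be used as it stands. High-copy T7lac vectors can give modest, IPTG-adjustable expression even without T7 RNA polymerase, so they deserve a pilot blot before any recloning. That control requires a lac operator, however, and the plain T7 promoter of pET-23a has none. We will therefore subclone as usual.

We will place fadR under a tetracycline-inducible promoter on a low-copy vector that supplies TetR, and verify the insert. Cultures will be grown across an anhydrotetracycline series, with an empty-vector control at each concentration, and harvested at OD600 0.6. Each culture will provide both a β-galactosidase measurement and an immunoblot sample normalized to total protein. We will plot activity against measured FadR, expressed relative to the parent strain, and show three biological replicates individually.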